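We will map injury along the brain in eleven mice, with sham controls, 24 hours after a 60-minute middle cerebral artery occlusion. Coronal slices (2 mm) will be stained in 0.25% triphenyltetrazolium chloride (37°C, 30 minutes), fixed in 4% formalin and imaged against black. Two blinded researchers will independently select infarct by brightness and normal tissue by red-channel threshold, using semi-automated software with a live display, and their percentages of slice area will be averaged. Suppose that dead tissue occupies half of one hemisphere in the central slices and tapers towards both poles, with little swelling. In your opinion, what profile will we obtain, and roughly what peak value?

You should obtain a single-humped profile, peaking at roughly 25% of slice area in the central slices and falling towards zero at both poles. The shams should give a nearly flat line close to zero.

The peak follows from your denominator. With little swelling, each hemisphere makes up about half of a slice, so half of one hemisphere is a quarter of the whole. A mouse brain yields only four or five 2 mm slices, so the curve will be coarse, but its shape will be clear.

Living tissue reduces the tetrazolium to red formazan, whereas dead tissue stays white. By 24 hours the infarct is well demarcated, and your staining conditions are adequate to show it.

Could thresholds set by hand distort the result? They would have to assign broad areas to the wrong class, which is unlikely with white infarct, red tissue and a black background, especially when each researcher can see the selection on screen. The ambiguous pixels lie mainly along the narrow pink border and in naturally pale white matter, and might shift the estimate by roughly a few percentage points. The shams will reveal the white matter contribution, while blinding and averaging limit individual bias. Errors of that size would neither flatten nor appreciably move a 25% peak, so the method is suitable as planned.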